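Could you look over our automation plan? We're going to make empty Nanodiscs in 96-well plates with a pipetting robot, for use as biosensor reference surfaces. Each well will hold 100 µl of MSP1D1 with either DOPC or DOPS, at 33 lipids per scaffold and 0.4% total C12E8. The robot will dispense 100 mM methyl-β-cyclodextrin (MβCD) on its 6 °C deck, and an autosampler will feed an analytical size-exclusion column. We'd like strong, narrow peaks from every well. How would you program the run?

Each trace records the particles that form once MβCD starts taking up detergent, so it reflects the conditions in the well at that stage. Both of your lipids are fluid at 6 °C, but both make fewer and more varied empty discs at cool temperatures with this chemistry. A robot would simply repeat that poorer assembly across the plate.

The main change is to carry out the addition and incubation on a heated plate position.

1. Bring the filled plate to 30 °C and prewarm the liquid for 5 minutes, with a cover to limit evaporation.
2. Dispense 7.4 µl of MβCD per well. Your 0.4% C12E8 is about 7.4 mM, so this matches it mole for mole.
3. Have the robot mix each well immediately after dispensing.
4. Keep the plate at 30 °C for another 10 minutes.
5. Only then cool it to 4 °C, clarify the samples, and inject them in detergent-free buffer.

Write the warm incubation into the script as a fixed step, and use the chilled deck to hold the finished discs.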